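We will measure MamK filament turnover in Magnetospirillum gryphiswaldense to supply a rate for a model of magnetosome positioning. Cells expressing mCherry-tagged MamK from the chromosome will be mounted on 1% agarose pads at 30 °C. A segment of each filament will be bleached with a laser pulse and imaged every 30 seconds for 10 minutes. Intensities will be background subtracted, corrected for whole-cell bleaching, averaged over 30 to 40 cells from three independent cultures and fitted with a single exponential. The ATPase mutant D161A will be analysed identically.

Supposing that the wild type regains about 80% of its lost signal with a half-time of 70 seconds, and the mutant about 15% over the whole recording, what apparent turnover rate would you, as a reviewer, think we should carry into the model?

Conventional photobleaching analysis assumes irreversible bleaching, a large unbleached reservoir and first-order exchange. These assumptions suit binding sites in a large cell and need checking for a bacterial filament.

First, mCherry can enter a reversible dark state, so some signal could return without any subunits moving. To explain the wild-type result, most of the lost fluorescence would have to return this way. However, D161A carries the same fluorophore, receives the same pulse and recovers only 15% in ten minutes. Even if all of that is photophysical, about 65 of the wild type's 80 percentage points depend on ATPase activity. Dark-state return could shift the fitted half-time modestly, but cannot account for the recovery.

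Second, a bacterium has a small reservoir, and the pulse removes an appreciable share of its fluorescence. This chiefly lowers the plateau, which whole-cell normalisation addresses.

Third, MamK can treadmill, so recovery may include fluorescent polymer moving into the bleached segment. The fitted constant then depends partly on segment length and should not be equated with a molecular dissociation rate, although it remains a valid apparent rate of local replacement. Sampling is adequate, with about two frames per half-time and over eight half-times recorded.

The value to carry forward is therefore ln 2 divided by 70 seconds, or about 0.010 per second (0.6 per minute), corresponding to a replacement time of about 100 seconds. The 80% mobile fraction and the bleach length should be reported alongside it, without scaling the rate by either recovery percentage.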